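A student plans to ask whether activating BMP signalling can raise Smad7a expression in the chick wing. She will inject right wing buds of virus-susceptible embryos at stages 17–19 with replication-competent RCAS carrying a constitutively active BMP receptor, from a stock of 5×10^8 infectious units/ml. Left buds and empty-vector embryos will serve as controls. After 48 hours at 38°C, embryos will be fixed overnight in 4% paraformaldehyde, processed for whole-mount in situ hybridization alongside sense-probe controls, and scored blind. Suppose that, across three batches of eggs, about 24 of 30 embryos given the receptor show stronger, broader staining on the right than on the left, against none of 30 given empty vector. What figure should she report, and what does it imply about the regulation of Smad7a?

RCAS may not infect the whole bud within 48 hours, so some regions could look unresponsive simply because they lack the receptor. However, a high-titre, spreading virus should reach much of this dividing tissue, and patchiness would weaken the response. It might explain the six negative embryos, but it cannot create a right-sided increase absent from the empty-vector controls.

She should report stronger, broader staining in 80% of embryos (24/30, with a 95% interval of roughly 63–90%), against 0/30 controls, across three batches. This is the frequency of the response among injected embryos. Activating BMP signalling is sufficient to raise Smad7a expression in the wing, directly or indirectly, consistent with negative feedback through an inhibitory Smad.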